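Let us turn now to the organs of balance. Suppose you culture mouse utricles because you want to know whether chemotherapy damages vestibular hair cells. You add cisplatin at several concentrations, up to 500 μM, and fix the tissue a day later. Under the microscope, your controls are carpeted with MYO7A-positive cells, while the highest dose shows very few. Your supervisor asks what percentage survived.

You cannot answer yet, because a cell can lose its label and stay where it is. In the neonatal mouse cochlea, this exposure nearly erases MYO7A staining while leaving almost every hair cell in place. Remove the drug for a day and the staining largely returns, with no regeneration involved. The likely explanation is that cisplatin shuts down translation. Whether your utricles do the same is something you must test, and here is how.

Begin with four labels, namely phalloidin, a nuclear stain, and antibodies to MYO7A and cleaved caspase-3. Take confocal sections from the bundle tips through the supporting cell nuclei. Hold your settings constant so that intensities are comparable, then scan MYO7A again at high gain to find dim cells.

Now comes the step that decides your answer. Wherever phalloidin shows a bundle or cuticular plate with an intact nucleus below it, count a hair cell, even if you can hardly see MYO7A. Record vacant positions as losses. Record fragmented nuclei or caspase labeling as dying cells. Turn the stack on its side as you go, because an apoptotic supporting cell can lie directly under a preserved hair cell.

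Compare matching regions, and keep brightness as its own measurement. In a cochlea you would report cells per 100 μm, but the utricle is a sheet, so use cells per unit area.

Then check yourself. Your structural and MYO7A counts should coincide in controls. If MYO7A gives fewer after treatment, that gap is marker loss. Include a condition that really kills. About 100 μM does so in the cochlea, though you must confirm it here. Finally, rest some treated utricles in fresh medium for 24 hours, and look for renewed staining, healthy nuclei and unchanged structural counts. Even then, you have shown only that the cells persist for a day. Whether they work is another experiment.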